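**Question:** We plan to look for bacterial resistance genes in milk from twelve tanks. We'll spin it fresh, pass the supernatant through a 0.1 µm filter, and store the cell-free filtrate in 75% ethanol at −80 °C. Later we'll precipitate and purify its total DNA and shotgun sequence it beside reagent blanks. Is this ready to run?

**Best answer:** Most people would worry about kit DNA in such dilute samples, but your blanks should reveal that.

What caught my eye was extracting everything after a lethal preservative. People often forgo a selective method because they assume processing has ruined its target, although anchored or enclosed targets frequently last. Biotin-tagged proteins, for instance, can still be captured from tissue after an avidin-based colour stain. Likewise, Brucella cells in ethanol-stored milk remain detectable after host cells are lysed and exposed DNA is digested, so that is normally where I'd start.

However, that requires DNA sheltered inside bacteria, and your filtrate is cell-free. The nuclease would digest the very genes you want, with or without ethanol. Go ahead with total extraction.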